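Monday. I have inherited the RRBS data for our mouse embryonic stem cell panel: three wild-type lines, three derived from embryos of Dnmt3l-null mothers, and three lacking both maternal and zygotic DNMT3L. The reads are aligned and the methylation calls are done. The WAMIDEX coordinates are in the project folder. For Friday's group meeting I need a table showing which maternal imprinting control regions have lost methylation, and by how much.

Before I filter anything, I need to see where the reads landed. WAMIDEX edges are approximate. If one locus is listed as two pieces and my coverage falls between them, strict overlap could hide almost all its loss, and I would wrongly blame the libraries.

So I'll test genome-wide first (20 or more reads in every line, a difference of at least 25 points, q ≤ 0.01). Then I'll draw every covered CpG at each locus with 2 kb flanks, tallying tested and hypomethylated sites within, between and beside the pieces.

The maternal-only lines should guide me, since zygotic loss also lowers methylation at many nonimprinted sites. Where wild type is about half methylated and those lines are consistently stripped, I'll join pieces or move the edge, stopping when the pattern or the reads run out.

With one fixed set of boundaries, I'll average the percent methylation of all adequately covered CpGs, including nonsignificant ones. Friday's table gets old and new scores and counts. Because the same lines chose the edges, important changes will need independent confirmation.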